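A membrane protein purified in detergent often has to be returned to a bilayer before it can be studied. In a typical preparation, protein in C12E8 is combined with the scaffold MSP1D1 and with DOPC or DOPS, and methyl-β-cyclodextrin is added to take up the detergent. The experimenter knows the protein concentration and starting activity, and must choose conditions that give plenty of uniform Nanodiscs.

A fluid lipid does not guarantee good assembly. Both lipids remain fluid below 0 °C, yet cyclodextrin produces fewer and more varied discs in the cold. Detergent capture probably outruns lipid exchange. About 10 minutes at 30 °C suffices, whereas a long stay at 20 °C gains nothing and 40 °C risks denaturation for little benefit.

Begin by totalling the detergent, including micelles retained during concentration and any in the lipid stock. For C12E8, millimolar concentration is 18.6 times the percentage (w/v). Use glycerol-free buffer and about eight scaffolds per protein, approaching sixteen at 0.5–1% detergent. Titrate lipid upward from zero.

Warm the mixture to 30 °C for 5 minutes, then stir in equimolar cyclodextrin as one portion. Hold it there for 10 minutes, or 15 at millilitre scale. Only then chill, centrifuge at 100,000 × g for 20 minutes, and perform size exclusion without detergent.

Judge peak height and width at 280 nm. Because this guidance rests on empty discs, confirm that the protein coelutes with scaffold and retains activity after resolubilisation. Other detergents, lipids or scaffolds need their own temperature and time series.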